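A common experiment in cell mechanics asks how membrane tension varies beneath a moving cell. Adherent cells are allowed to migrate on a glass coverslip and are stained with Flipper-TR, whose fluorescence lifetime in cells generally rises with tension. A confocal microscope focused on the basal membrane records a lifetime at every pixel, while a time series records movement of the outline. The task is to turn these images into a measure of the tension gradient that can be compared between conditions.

Each pixel reports all the labelled membrane within the optical section. Under the cell body this is adhered membrane, but at the perimeter it also includes free membrane, which reads about 0.25 ns higher. This mixture probably produces the high-lifetime rim, 1–2 µm wide, found even around retracting or actin-arrested cells. Protrusion produces a different shape, a nearly linear fall of about 0.2 ns over 10 µm or more. Subtracting interior from edge combines the two and can indicate a gradient where there is none.

The gradient is therefore measured beyond the rim. Assign front and rear sectors from edge motion, and average lifetime in 0.5 µm bins of distance d from the nearest edge. Find where the pooled rear profile flattens, typically starting with 2–3 µm, and exclude that width at both ends. Fit τ(d) = a − G·d to each front out to 10–12 µm, or less if pooled profiles plateau, using one window throughout. Persistent migration gives G of roughly 0.01–0.02 ns/µm.

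These limits are working estimates, and thin lamellipodia may mix membranes further inward. Verify that the rear slope is close to zero and that G withstands a cutoff 1 µm deeper.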